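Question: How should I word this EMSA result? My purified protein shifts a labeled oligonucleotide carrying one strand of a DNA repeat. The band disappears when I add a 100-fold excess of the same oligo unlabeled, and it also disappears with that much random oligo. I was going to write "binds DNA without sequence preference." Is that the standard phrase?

Best answer: Two empty lanes can arise because plentiful competitor makes up for weak binding. With limiting protein and saturating probe, DNA that binds ten times more weakly still removes about 90% of the band at your dose. Your protein could be highly selective, and it might favor the strand you never tested.

Measure dissociation constants directly, for example by surface plasmon resonance, for each strand, the duplex and scrambles of matching length and composition. Their ratios give the preference. Meanwhile, write "binds DNA, including unrelated DNA in excess; sequence preference undetermined."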